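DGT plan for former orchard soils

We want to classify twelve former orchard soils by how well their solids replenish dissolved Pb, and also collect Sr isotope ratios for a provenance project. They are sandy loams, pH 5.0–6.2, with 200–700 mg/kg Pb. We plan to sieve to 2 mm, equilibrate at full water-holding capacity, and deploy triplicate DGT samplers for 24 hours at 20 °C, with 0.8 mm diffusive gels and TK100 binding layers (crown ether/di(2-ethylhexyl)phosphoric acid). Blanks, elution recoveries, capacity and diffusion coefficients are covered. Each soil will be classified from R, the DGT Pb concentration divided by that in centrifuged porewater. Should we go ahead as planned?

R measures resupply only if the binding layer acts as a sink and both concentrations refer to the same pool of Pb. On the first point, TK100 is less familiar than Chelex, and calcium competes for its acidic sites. What do those sites give up when they bind calcium or any other cation? Di(2-ethylhexyl)phosphoric acid releases protons, which can diffuse back into the very soil being sampled. Sandy loams at pH 5.0 to 6.2 probably buffer weakly, and Pb desorbs as pH falls. The sampler could therefore collect Pb it had mobilised itself, while your porewater comes from unacidified soil. R would be inflated by a different amount in each soil, even where it stays below one, and neither blanks nor recoveries would show it.

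I can't tell how large that bias would be, but it risks misclassifying your soils, so I would change the plan. Deploy Chelex samplers under identical conditions and classify Pb resupply from those. Keep TK100 for the Sr isotope ratios.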